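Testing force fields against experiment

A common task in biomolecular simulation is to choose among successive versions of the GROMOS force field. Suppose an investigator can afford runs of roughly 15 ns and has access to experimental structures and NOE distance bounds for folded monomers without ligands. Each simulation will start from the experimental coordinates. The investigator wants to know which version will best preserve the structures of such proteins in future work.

Compare the versions on several proteins and several metrics before preferring any of them. Simulations this short are unconverged, and changing the protein, or merely the initial velocities, shifts the results more than changing the version. Versions differ on average by tenths of an ångström in size-normalized RMSD, while their NOE scores differ by hundredths, which is within the noise. Even tight error bars from one protein say nothing about variation among proteins.

Begin with about five diverse proteins, simulated in triplicate under a common protocol. Protein by protein, subtract one version's results from another's for RMSD, hydrogen bonding, surface area, secondary structure and NOE violations. Note wherever the preference reverses.

Reversals between proteins call first for a larger sample, which may reveal a consistent difference. One analysis is a mixed-effects model that treats force field as fixed and treats protein, and replicate within protein, as random. Apply false-discovery control to the pairwise comparisons, then repeat the fit without each protein to see whether any one determines the outcome. Reversals between metrics survive even in samples of dozens, and belong in the report with their effect sizes.

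NOEs are ensemble averages that emphasize close contacts, so runs occupying different conformations look worse separately than together. Compute R = ⟨r^−3⟩^(−1/3), where r is the distance between the protons, for each run and then over all analyzed frames of the equal-length runs. In both cases the score is Σ max(0, R − upper bound)/N, with N the total number of reported NOEs.

Next, locate the largest violations in the structure. They can cluster on one residue, and a cluster consistent with swapped ring hydrogens probably signals misassignment. Present scores before and after treating those assignments as ambiguous, with pseudoatom corrections, for every version. Relaxed bounds can mask wrong ring orientations and unsampled flips as well, so any assignment that tips the comparison needs verification.

Finally, state a provisional preference only for a version whose advantage extends across both proteins and metrics.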